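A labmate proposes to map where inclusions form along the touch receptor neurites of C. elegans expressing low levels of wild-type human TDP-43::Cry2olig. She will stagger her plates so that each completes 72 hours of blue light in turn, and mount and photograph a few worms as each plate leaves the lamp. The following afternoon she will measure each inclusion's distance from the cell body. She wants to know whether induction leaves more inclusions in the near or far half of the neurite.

The timing of this plan is sound. The thing to look for in such experiments is a long stretch of darkness before the data are captured. Although these inclusions seem immobile in brief photobleaching tests for six hours after the lamp goes off, living neurites lose them by around twelve. Not every lab sees the same behavior, so a delayed assay calls for counting inclusions over time in the strain concerned.

Here, each worm is photographed at lights-off. Only the image files wait until the next afternoon, so she has no need to measure how long the inclusions survive. She can work in the usual way.

1. Synchronize the worms so that every plate reaches the microscope at the same age, and give all plates the same light intensity and temperature.
2. Mount each small batch promptly, using the same immobilization procedure throughout.
3. Collect stacks covering the same identified neuron from cell body to tip. Hold the settings constant, avoid saturation and exclude neurites damaged during mounting.
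4. Photograph age-matched siblings raised without blue light, to see which puncta occur without induction.
5. Hide the group labels, trace each neurite and mark inclusions by a single size and brightness rule.
6. Divide each inclusion's distance along the trace by the full neurite length. Values below 0.5 belong to the near half, and the rest belong to the far half.
7. Subtract the far count from the near count for each worm, and estimate the average difference with a confidence interval. Treat the animal as the unit, since inclusions in one neurite are not independent.

This gives the distribution at the end of illumination, which is what she is after. I recommend running the experiment as proposed.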